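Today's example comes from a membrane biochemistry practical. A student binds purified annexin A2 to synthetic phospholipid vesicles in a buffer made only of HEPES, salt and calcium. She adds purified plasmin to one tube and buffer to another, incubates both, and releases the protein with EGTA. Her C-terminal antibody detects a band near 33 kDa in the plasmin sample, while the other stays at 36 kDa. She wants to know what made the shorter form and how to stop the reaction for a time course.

Most of you would credit plasmin and reach for a plasmin inhibitor, and here you would be right.

Remember when that reasoning gets us into trouble. On endothelial cells grown with serum, a chymotrypsin-like activity, probably from the serum itself, can make most of the 33 kDa material. Plasmin leaves a fragment so close in size that the two can look like one band. In those cultures, keeping the protein whole can take chymostatin and α2-antiplasmin together.

Now look at what is in her tubes. She has purified proteins, synthetic lipid and a defined buffer, with no serum or cells to supply that second activity. Her control also stays intact, so the cleavage arrives with the plasmin.

She can therefore proceed in the ordinary way. At each time point, she should transfer a sample into a molar excess of α2-antiplasmin over plasmin, elute with EGTA, and blot. A tube given the inhibitor before the annexin meets the enzyme serves as her zero point. She has no reason to add chymostatin.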